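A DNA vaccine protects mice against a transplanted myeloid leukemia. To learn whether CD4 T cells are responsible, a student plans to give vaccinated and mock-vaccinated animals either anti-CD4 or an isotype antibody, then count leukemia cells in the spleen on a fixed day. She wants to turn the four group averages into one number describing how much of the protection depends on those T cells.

Start with what sets each mean log burden. Let B be the burden in mock-vaccinated mice given isotype, V the reduction from vaccination, and C the part of V requiring CD4 cells. Let D₀ and D₁ be any other reductions caused by anti-CD4 in mock and vaccinated mice.

| Group | Isotype | Anti-CD4 |
|---|---|---|
| Mock | B | B − D₀ |
| Vaccinated | B − V | B − V + C − D₁ |

Comparing the vaccinated groups gives C − D₁. If the leukemia expresses CD4, direct killing adds to D₁, and useful T cells can appear irrelevant or harmful despite perfect depletion.

Protection, defined as mock minus vaccinated, is V under isotype and V − C + D₁ − D₀ under anti-CD4. Their difference is:

Estimated contribution = C + D₀ − D₁.

This equals C only when D₀ equals D₁. Direct killing changes the burden that immunity must control, so that equality cannot be assumed. The experiment itself must remove the direct effect.

1. Stain the challenge stock and leukemia recovered from untreated mice with the depleting clone. Include Fc blocking, a viability dye, an isotype and splenocytes, and gate out host lymphocytes.

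2. Compare the two mock groups. Slower growth under anti-CD4 could reflect direct action or regulatory T cell removal. Persistence in hosts lacking T cells favors direct action.

3. If the leukemia is positive, delete its CD4 and verify that growth and vaccine protection survive while the direct effect vanishes. Alternatively, compare transfers of negatively selected immune T cells with and without the CD4 subset. Either design needs validation in this model.

4. If it is negative, run the four groups, confirm depletion, check that depleted controls remain well above the detection limit, and subtract as shown.

While direct action remains possible, a zero or negative estimate leaves the role of CD4 cells undetermined.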